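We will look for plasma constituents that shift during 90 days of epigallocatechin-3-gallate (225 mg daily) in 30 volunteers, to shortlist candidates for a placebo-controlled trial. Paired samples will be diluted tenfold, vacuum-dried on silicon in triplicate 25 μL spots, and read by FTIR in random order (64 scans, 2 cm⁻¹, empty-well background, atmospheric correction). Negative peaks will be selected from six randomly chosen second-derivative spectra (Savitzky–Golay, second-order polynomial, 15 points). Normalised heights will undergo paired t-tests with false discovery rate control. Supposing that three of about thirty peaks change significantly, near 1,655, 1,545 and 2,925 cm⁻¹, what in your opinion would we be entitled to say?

Second derivatives amplify noise, so I would first ask whether the selected peaks could be processing artefacts. That is a concern for faint shoulders, but yours are amide I, amide II and the CH₂ asymmetric stretch, among the strongest bands in dried plasma. With 64 scans and smoothing they should stand far above noise. Residual water vapour overlaps the amide bands, but correction and random reading order make a consistent paired difference from it unlikely.

The larger limit is that time and treatment go together. Season, diet or longer storage of baseline samples could each produce small shifts. This prevents attribution to the supplement, but you are only shortlisting, and the placebo-controlled trial will address it.

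You could therefore say that normalised signals from protein (1,655 and 1,545 cm⁻¹) and mainly lipid chains (2,925 cm⁻¹) changed over 90 days of supplementation, giving directions and effect sizes. These are relative changes in broad chemical classes, and they may all reflect one shift in the lipid-to-protein ratio. They do not identify individual molecules or show that EGCG caused the change. That is enough to carry the three bands into the trial, alongside a lipid panel, total protein and albumin.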